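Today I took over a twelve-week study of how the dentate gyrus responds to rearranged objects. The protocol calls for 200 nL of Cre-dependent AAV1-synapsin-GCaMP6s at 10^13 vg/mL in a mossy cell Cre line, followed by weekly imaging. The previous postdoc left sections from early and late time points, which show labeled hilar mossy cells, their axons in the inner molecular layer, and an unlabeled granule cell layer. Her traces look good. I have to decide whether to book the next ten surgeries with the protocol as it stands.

A slow indicator, a high titer and three months in the dentate make me stop and think. Strong viral expression of GCaMP6s or jGCaMP8s in granule cells can raise their excitability enough to cause generalized seizures, usually around six to eight weeks after injection. If granule cells were my target, I would accept weaker signals from GCaMP6f and work out the lowest usable dose before committing a cohort.

What decides the matter is which cells make the indicator. Here Cre restricts it to mossy cells, and the sections confirm that the granule cell layer stays unlabeled even late in the experiment. The band in the inner molecular layer is just where mossy cell axons belong. The known seizure problem comes from expression in granule cells themselves, and this preparation has none.

Changing indicators would therefore cost me small events for no clear benefit. I will book the ten surgeries with GCaMP6s as written, do the routine histology at the end, and compare responses before and after the objects are moved.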